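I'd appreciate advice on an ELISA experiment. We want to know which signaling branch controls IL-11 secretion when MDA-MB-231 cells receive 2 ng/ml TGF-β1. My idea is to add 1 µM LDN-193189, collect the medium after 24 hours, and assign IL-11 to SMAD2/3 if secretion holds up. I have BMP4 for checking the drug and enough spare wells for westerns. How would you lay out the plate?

Build the plate around 1 µM LDN-193189 together with 0.25 µM SB-431542. In your cells, LDN-193189 by itself shuts down the SMAD1/5 response to BMP4 but only part of the response to TGF-β. Continued secretion could therefore reflect the remaining phospho-SMAD1/5, even with a flawless BMP4 check. The pair removes the detectable TGF-β-induced signal and leaves SMAD2 phosphorylation mostly intact.

1. Set up vehicle, the inhibitor pair, and 10 µM SB-431542, each with and without TGF-β1. The high dose abolishes both branches, so it serves only as your fully blocked reference.
2. Lyse duplicate wells at one hour and probe for phospho-SMAD1/5 and phospho-SMAD2. Don't leave this until you collect the medium, because by then the SMAD1/5 signal will have subsided even without drugs.
3. Calculate IL-11 induction against each treatment's own unstimulated wells.

If the pair sharply cuts induction while phospho-SMAD2 holds, that points to a role for SMAD1/5. If induction survives the pair and vanishes at 10 µM SB-431542, pursue SMAD2/3 as your leading candidate.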